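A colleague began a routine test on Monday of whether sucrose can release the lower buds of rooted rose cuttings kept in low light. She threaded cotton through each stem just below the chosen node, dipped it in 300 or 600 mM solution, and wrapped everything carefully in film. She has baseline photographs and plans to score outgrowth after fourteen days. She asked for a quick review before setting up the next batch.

The wrapping does not make these doses reliable. Both are concentrated enough to crystallize in a covered wick, so dormant buds might simply be underfed. She should retain both concentrations and restart using the leaf at each target node. Leave only its basal leaflet pair, plunge the newly cut central stalk (the rachis) into solution, and top up regularly. A week later, shorten it by 0.5 cm and return it immediately. Mannitol controls need identical handling. Delivery beyond day eight is unconfirmed, so she should track tube weights against an evaporation blank.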